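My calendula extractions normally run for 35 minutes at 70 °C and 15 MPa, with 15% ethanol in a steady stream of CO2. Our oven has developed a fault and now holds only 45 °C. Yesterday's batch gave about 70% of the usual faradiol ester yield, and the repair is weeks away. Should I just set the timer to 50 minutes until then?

Scaling the timer assumes steady extraction, but cooler fluid may level off at a lower yield. It may also keep extracting and almost catch up. The evidence is mixed, so check with timed fractions at 45 °C for at least 70 minutes. Plot cumulative esters per gram and estimate this curve's plateau independently of your old yield. Multiply 70% by its own 70-to-35-minute yield ratio. An already flattened curve gives a factor near 1.1, leaving you under 80%. Extend the runs only if the late fractions hold worthwhile product.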